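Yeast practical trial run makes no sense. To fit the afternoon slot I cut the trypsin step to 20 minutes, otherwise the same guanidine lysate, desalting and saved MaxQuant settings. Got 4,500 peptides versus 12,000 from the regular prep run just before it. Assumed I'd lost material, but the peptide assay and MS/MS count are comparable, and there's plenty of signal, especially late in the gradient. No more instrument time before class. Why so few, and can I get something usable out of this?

My best bet is incomplete digestion. Twenty minutes, especially with residual guanidine inhibiting trypsin, leaves long peptides that register in the assay, elute late and trigger MS/MS, but fall outside your search limits. You may recover many from the existing file.

1. Compare masses and charges of all fragmented precursors between the runs (msmsScans.txt), including unidentified ones, since your peptide list can't show what the search excluded. More above 3,000 Da or at 4+ and higher would support this.
2. Search again with missed cleavages raised from the usual two to five, and maximum peptide mass raised from 4,600 to 6,000 Da, or 8,000 if your precursors need it. Keep Trypsin/P specific, variable modifications minimal and FDR at 1%. Then try neighbouring missed cleavage limits and keep the smallest where counts level off, checking that added peptides contain extra uncleaved sites and score well above decoys.
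3. If digestion looks similar in both runs, check mass errors for calibration drift and confirm that the sample was alkylated as your settings assume.

Counts could double, but recovery may be smaller for your prep, since very long peptides often fragment poorly. Check the protein count too, as 4,500 peptides may already be plenty for teaching. Otherwise, give students the regular run, or have them compare both under the same widened search settings.

For the class digest, dilute guanidine below 0.5 M and use about 1:20 trypsin to protein at pH 8 and 37 °C, with Lys-C if available. Better still, let their digests run overnight and acidify them yourself.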